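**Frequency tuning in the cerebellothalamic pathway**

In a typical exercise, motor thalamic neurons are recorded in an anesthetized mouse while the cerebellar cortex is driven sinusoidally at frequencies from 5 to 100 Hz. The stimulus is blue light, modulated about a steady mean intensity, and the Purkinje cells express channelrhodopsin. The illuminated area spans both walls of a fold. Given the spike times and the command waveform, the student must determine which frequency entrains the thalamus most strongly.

Phase-locked thalamic spikes arise when a stimulus rhythmically modulates Purkinje cells and that rhythm passes through the cerebellar nuclei. With an applied electric field, the effect on each cell depends on its orientation. Opposite walls of a fold can then be excited half a cycle apart, giving downstream peaks that cancel in a vector average and call for scoring doubled phases as well.

Here the drive is light. Channelrhodopsin depolarizes a cell whichever way it faces, so both walls are excited together, once per cycle. The source of opposing phases is absent, and the standard analysis applies.

For each neuron and frequency, assign each of the N spikes its phase θ in the light cycle, draw the customary histogram and compute PLV = |mean(exp(iθ))|. Independent spikes exceed about 2.1/√N by chance 1% of the time, although bursting and testing several frequencies call for a stricter threshold. Use pairwise phase consistency if spike counts differ greatly. Plot the score against frequency and read the most effective frequency from its maximum.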